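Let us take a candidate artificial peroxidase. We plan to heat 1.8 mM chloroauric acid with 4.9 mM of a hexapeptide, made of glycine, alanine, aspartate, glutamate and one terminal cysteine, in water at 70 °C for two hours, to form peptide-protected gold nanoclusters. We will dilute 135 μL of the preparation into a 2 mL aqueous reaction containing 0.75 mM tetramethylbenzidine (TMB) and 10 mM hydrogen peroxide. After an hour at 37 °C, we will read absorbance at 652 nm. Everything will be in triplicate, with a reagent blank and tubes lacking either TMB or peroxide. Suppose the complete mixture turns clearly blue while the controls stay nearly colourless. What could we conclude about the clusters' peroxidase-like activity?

Follow the gold through your procedure. It starts as Au(III), meets about 2.7 thiols per atom, and spends two hot hours becoming Au(I) thiolate and clusters. Any surviving Au(III) would enter the assay able to oxidise TMB directly. With roughly 120 μM total gold present, even a modest leftover fraction could give visible colour. However, it would do so without peroxide, and that tube stays nearly colourless, so this explanation fails.

The clusters then spend an hour warm in roughly thirtyfold more peroxide than peptide. Their sulfur anchors could oxidise, exposing gold or allowing aggregation. Gold-bound thiolate is considerably less reactive than free thiol, and the carried-over acid further slows its oxidation, so wholesale destruction seems unlikely. Some surface change is plausible, but that would affect which form does the work without undoing the observation that colour needs both peroxide and the preparation.

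Provided your reagent blank contains TMB and peroxide at the same pH, you can conclude that the cluster preparation has peroxidase-like activity under these conditions, with the clusters the likeliest source. The one-hour endpoint does not establish a catalytic rate, turnover number or that the clusters emerge unchanged.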